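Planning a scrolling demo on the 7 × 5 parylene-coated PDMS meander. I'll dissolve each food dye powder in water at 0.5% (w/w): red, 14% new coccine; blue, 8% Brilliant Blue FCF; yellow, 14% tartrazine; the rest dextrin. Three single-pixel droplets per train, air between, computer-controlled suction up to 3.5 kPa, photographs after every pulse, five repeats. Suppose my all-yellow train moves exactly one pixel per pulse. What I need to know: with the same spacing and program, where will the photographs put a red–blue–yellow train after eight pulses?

Let's list what changes when we swap the yellow train for the mixed one. The chip, coating, droplet volumes, air gaps and suction program stay the same. Air compression, at most about 3.5%, and wall flexing are therefore already included in our yellow result. Only the dissolved material differs.

Could that change the motion? At 0.5% powder, we have 0.07% new coccine, 0.04% Brilliant Blue or 0.07% tartrazine, with 0.43–0.46% dextrin. Each liquid is 99.5% water with nearly the same additive, so viscosities should agree to roughly a percent. The dyes are highly soluble sulfonated salts at around a millimolar or less. Brilliant Blue is the likeliest to be slightly surface-active, but at this dilution we'd expect a surface tension difference of a few percent at most. Parylene also limits uptake into the PDMS, so the colours should see much the same wall.

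Would a small difference really cancel, or could it build up over eight pulses? If we pretend that travel is simply proportional to mobility, a 2% mismatch gives us only 0.16 pixel, and we'd need about 6% across the train to be half a pixel out. In a pixelated channel, the menisci also tend to settle at the necks after each pulse, which resets small errors. To miss a step, the yellow program would have to be sitting at the very edge of its working range, and nothing here suggests that.

So we expect the photographs to show each droplet eight pixels farther along the meander, exactly where the corresponding yellow droplet would be, with the red–blue–yellow order and spacing preserved along the channel. With seven-pixel rows, a droplet starting in pixel 1 reaches pixel 9, the second position along the return row. Any droplets on that row will appear in reversed left-to-right order.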